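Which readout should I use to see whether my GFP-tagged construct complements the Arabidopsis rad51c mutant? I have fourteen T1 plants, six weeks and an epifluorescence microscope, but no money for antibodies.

Use seed set, backed up by DAPI spreads of male meiosis. The rad51c mutant grows normally but is sterile, so rescue is obvious and needs no antibodies.

1. Genotype the T1s now. If you transformed heterozygotes, expect only three or four homozygous mutants. Make sure the wild-type allele reaction cannot amplify the transgene, by placing one primer in genomic sequence absent from the construct.
2. Count seeds in ten siliques per homozygote, skipping the first few on the main stem. Clearing in 70% ethanol makes this easy. Compare with wild type, usually 50 to 60 seeds, and untransformed mutants grown alongside.
3. Check pollen with Alexander stain for an earlier answer, as soon as flowers open.
4. Fix young inflorescences in 3:1 ethanol:acetic acid and score about 50 meiocytes per plant. Full rescue gives five bivalents at metaphase I and no fragments at anaphase I or later. Fix buds early, while the plants are flowering strongly.

Treat each T1 separately, because expression varies with insertion site. Rescue in two or three independent plants is convincing. Don't judge by GFP, since a functional fusion may be too faint to see.

If none is homozygous, sow T2 seed from heterozygous T1s and test whether fertility in mutants follows the transgene, though that will run past six weeks.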